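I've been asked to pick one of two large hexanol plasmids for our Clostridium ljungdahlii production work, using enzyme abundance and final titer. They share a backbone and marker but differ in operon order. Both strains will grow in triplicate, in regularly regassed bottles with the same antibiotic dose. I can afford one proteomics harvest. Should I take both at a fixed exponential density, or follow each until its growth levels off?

Most people would first ask whether the antibiotic handicaps one strain, but the marker and dose are the same for both.

What gives me pause is that the tidier option ends my observation long before the job is finished. Early measurements can agree nicely simply because the candidates haven't had time to become different. By excluding later variation as a nuisance, I could exclude my grounds for choosing.

If one construct keeps its enzymes and the other lets them slip, the fixed exponential density would be too kind to the second. I might call them equivalent, and have no explanation for a gap in hexanol.

I know that strains with comparable early pathway levels can separate by stationary phase, and that selection doesn't always keep plasmid expression from dropping. The cause is open. The evidence is also slender and concerns a plasmid against an integrated copy, so for two plasmids in bottles this is only a suspicion. A late harvest should show whether they differ, although it won't distinguish fading from expression that was always weak.

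I'll take the second option. After a pilot of density, pH and products, I'll collect 15–50 mL per bottle as each strain enters stationary phase, before density falls, making sure that exhausted gas isn't causing the plateau. Then I'll check that ranking against final titers, and follow the titers if they conflict.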